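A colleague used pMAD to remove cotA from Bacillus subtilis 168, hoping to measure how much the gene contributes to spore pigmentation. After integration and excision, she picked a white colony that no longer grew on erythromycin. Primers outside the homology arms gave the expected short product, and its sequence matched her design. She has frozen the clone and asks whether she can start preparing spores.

Calling this a knockout could make cotA look unimportant when it is still present. During pMAD construction, some clones gain a copy of even a single-copy target elsewhere, which junction and vector checks miss. How often is unknown, so she should test hers.

She needs a PCR with both primers inside the deleted sequence and specific to cotA. The parent must amplify, water must not, and her clone's DNA must amplify an unrelated locus. She can proceed if the clone gives no internal product. Otherwise, she should restreak, retest fresh DNA and discard it if still positive.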